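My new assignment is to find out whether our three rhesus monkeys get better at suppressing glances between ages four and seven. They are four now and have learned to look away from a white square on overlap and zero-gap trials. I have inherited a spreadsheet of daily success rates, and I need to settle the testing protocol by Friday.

Those rates blend capture, lapses and timing, and most responses probably miss the capture peak about 100 ms after the cue. I will interleave 100 and 200 ms gaps, let fixation offset authorize movement before the cue, and keep fast guesses. At each age, I will plot accuracy against cue-to-saccade time, comparing the dip and especially the recovery to 75% correct. Lapses will come only from each age's plateau. Other labs' findings are mixed, so I must check that our pilot curves actually dip and recover.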